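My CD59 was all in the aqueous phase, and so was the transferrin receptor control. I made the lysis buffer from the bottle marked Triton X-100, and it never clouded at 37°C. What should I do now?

Repeat the extraction with Triton X-114, because the detergent is almost certainly the problem. Triton X-100 clouds at about 65°C, whereas X-114 clouds at about 22°C. At 37°C your lysate never separated, so both proteins stayed in what you collected as the aqueous phase. The result says nothing about the CD59 anchor.

Precondense the X-114 if you can, to remove its more hydrophilic components. Dissolve it at about 2% in cold Tris-buffered saline, warm to 30 to 37°C until it separates, and replace the upper layer with cold buffer. After three rounds, the lower layer is roughly 10 to 12% detergent. Before using any cells, check that a little of your new lysis buffer is clear on ice and turns cloudy within a few minutes at 37°C.

Lyse in 1 to 2% X-114 in 10 mM Tris, pH 7.4, and 150 mM NaCl with protease inhibitors for 30 to 60 minutes on ice. Clear at about 15,000 g for 10 minutes at 4°C, keeping the pellet and an input sample. Warm the supernatant at 37°C for 5 minutes, then spin for 5 to 10 minutes at room temperature, since a cold centrifuge will redissolve the oily lower layer. Wash that layer once with fresh buffer, bring both phases to the same volume and load equal amounts. Acetone precipitation helps if detergent distorts the lanes, and many CD59 antibodies need nonreducing conditions.

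Both proteins should now be mainly in the detergent phase, with a soluble marker such as GAPDH in the aqueous phase. If CD59 is weak in both, check the pellet, because GPI-anchored proteins can resist cold extraction. Warming the lysate briefly and chilling it again before clearing can improve recovery.

Your existing lysate is still useful for testing antibodies, but start with fresh cells for partitioning, as leftover X-100 raises the cloud point.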